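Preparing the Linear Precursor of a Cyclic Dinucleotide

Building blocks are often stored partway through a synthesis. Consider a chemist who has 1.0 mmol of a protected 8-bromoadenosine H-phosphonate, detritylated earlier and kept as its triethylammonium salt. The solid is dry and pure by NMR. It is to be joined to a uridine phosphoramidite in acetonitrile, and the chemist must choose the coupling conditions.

Simply adding an activator overlooks the fact that such salts can be almost insoluble in acetonitrile. Neither more pyridinium trifluoroacetate nor a change to ethylthiotetrazole remedies this. The acid and pyridine treatment ordinarily used for detritylation can improve solubility, and is therefore retained wherever the protecting groups allow.

The salt is dissolved in dichloromethane (12 mL) and stirred for 10 minutes with water (10 mmol) and 6% dichloroacetic acid in dichloromethane (12 mL). Pyridine (18 mmol) is added, and evaporation is followed by three co-evaporations with anhydrous acetonitrile. Washing and chromatography are avoided because they could restore the original salt or remove pyridinium dichloroacetate, the probable activator.

Once the residue has dissolved in dry acetonitrile (2.5 mL), the amidite (1.3 mmol in 7.5 mL) is introduced without further activator. Ten minutes later, the product is oxidized with tert-butyl hydroperoxide (3 mmol) for 30 minutes.

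The benefit is ascribed to formation of the H-phosphonic acid, although the species is uncertain and the evidence narrow. For a salt freely soluble at 0.1 M, small parallel couplings will show whether the treatment is dispensable.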